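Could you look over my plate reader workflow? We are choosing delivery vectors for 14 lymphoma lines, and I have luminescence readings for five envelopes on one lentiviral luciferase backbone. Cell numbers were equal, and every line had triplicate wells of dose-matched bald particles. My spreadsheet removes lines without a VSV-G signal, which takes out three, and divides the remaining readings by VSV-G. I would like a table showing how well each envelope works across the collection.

Every reading combines two things: entry through that particular envelope and the cell's support for the backbone afterwards. A line lacking VSV-G signal may therefore admit another envelope efficiently, and dividing by weak VSV-G entry exaggerates everything else.

Restore the three lines and compare all five envelopes with each line's bald wells. Reproducible signal from any of them shows that the backbone works there, so failures of other validated stocks suggest entry blocks. If just one works, verify it with a blocking antibody. If none works, even in a later harvest, write "unresolved", since locating that block takes a separate entry assay.

Next, replace the division. Light output is not a fraction of infected cells, so use doses giving a linear response and calculate T = (reading − background)/stock volume. Tabulate log10(T_line/T_reference) against the same stock on one susceptible line, with upper bounds for nondetections and an ordinary column for VSV-G.

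This adapts an untested convention, and luciferase output per cell also varies between lines. Check your final choices by counting transduced cells.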